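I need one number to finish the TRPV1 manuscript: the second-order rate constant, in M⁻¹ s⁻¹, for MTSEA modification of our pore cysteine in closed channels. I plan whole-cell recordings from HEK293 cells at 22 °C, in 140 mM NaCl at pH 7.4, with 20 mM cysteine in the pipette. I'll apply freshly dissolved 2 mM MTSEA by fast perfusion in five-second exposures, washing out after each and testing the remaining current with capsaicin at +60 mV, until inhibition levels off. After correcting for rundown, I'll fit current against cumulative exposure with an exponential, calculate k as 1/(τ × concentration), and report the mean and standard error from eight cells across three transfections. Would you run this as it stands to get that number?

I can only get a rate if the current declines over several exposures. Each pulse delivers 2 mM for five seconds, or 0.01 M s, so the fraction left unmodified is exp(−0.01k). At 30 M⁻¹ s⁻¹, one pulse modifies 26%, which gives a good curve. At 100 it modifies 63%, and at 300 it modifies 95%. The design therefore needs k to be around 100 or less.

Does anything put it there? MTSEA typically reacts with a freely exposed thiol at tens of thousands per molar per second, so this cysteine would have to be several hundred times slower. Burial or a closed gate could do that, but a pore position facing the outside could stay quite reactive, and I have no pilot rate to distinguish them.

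All of that arithmetic assumes that doubling the concentration doubles the rate, and nothing in the plan tests it. If MTSEA binds reversibly and then waits for the cysteine to become exposed, the time constant has a floor, roughly τ = τmin + 1/(kC). The decay could still look exponential, but 1/(τC) would underestimate k, and eight cells at one concentration would share the error.

I can't calculate whether 2 mM is near such a floor. It has been found experimentally in TRPV1 that it can be, with a tenfold drop in active reagent slowing modification only about twofold. That would make the reported constant about ten times too small. The evidence is narrow and the conformational explanation is only suspected, so this cysteine needs its own measurement.

I wouldn't run it as it stands. I'd measure τ at 2, 0.5, 0.2 and 0.1 mM in about four cells each, following inhibition to its plateau. If the first pulse takes most of the sensitive current, I'd shift the series downward. Then I'd fit τ against 1/C with a free intercept and report the reciprocal of the slope as k. A negligible intercept would show that the simple formula was adequate.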